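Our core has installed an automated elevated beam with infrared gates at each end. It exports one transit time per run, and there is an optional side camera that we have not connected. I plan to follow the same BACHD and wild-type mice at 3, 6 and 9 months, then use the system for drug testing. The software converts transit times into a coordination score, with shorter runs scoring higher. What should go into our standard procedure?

A report built on that score could declare your mutants better coordinated than their littermates. BACHD mice can cross faster while slipping more, even when their rotarod performance is poor, and the gates cannot distinguish a scramble from a clean run. A drug that restored careful stepping might then appear harmful.

1. Connect the camera. This matters most, because each transit time needs a matching count of slips and falls. Score the wait before starting separately, and keep a record of runs that never reach the second gate.

2. Pilot both genotypes. Faster crossing is a reasonable expectation for BACHD mice, but it comes from one laboratory using previously untested animals, and timed motor results elsewhere are mixed. Include repeat sessions to see whether experience changes the pattern.

3. Fix the schedule. Train both groups equally, and keep the number of runs and rest intervals constant. Turn off any setting that retains only the fastest runs, since it could favor scrambles.

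4. Analyze times and slips separately, using two-sided tests that account for repeated measurements of each mouse. Estimate the genotype gap at each age. Repeat the timing analysis on clean runs, reporting exclusions by genotype.

5. Check body size. Rerun the comparison with only those mutants within two standard deviations of mean wild-type weight.

6. Compare the outcome with rotarod performance, climbing frequency and grip strength divided by body weight. Short transits with frequent slips indicate poor control, whatever the software calls them.

7. For drug work, make slips or rotarod performance primary, and define rescue as a shift toward wild-type values. Use about n = 16σ²/(fΔ)² mice per group for 80% power at a two-sided alpha of 0.05, where σ is the pilot standard deviation, Δ the genotype gap and f the fraction rescued. Work this out for each sex.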